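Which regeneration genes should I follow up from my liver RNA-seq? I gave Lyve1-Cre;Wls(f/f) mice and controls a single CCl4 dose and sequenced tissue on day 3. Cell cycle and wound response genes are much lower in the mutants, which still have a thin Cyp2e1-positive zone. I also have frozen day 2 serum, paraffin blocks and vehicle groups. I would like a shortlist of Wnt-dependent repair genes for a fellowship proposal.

The natural first move is to rank genes by fold change, but you may be comparing injured with uninjured livers. Prior endothelial Wls loss can prevent detectable damage despite residual Cyp2e1. Evidence is limited, and other zonation mutants show reduced or unchanged injury, so measure ALT/AST and necrosis against your dosed controls and vehicle groups.

If your mutants were spared, these data cannot identify Wnt-dependent repair genes. Repeat with Cdh5-CreERT2;Wls(f/f) and Cre-only mice, giving CCl4 before three daily tamoxifen doses. Include undosed groups, and confirm comparable day 2 injury before ranking anything.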